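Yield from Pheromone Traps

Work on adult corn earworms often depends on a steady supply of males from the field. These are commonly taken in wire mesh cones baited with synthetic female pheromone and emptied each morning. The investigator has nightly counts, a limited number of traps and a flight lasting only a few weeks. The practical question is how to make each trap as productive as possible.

Attention to the bait alone overlooks the moth's eyes. Males apparently use brightness against foliage to find a trap after dark, which puts bare gray wire at a disadvantage.

Fit white cheesecloth around the outside of the cone and, separately, the removable collector, without blocking the entrance or funnel. Yellow is a good alternative. Standardize the weave and layers, hang the lure centrally in the entrance, keep the trap in open view, and change dingy cloth.

The increase may be less than half the original catch or may multiply it several times. It cannot yet be predicted, and any superiority over white nylon traps is less certain still. To establish the local benefit, run covered and uncovered traps with matching lures in replicated blocks, rotating them nightly through all positions. Express each catch as a proportion of its block's nightly total, and examine these proportions together with the counts and moth survival.

Isolated traps and other species may respond differently. Spray thresholds based on uncovered traps require recalibration.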